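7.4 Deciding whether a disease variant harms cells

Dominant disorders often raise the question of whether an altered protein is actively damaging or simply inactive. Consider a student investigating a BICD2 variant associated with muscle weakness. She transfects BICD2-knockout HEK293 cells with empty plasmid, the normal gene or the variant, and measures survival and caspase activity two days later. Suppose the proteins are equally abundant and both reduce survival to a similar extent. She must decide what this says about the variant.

The result cannot clear it. Deleting a gene leaves its paralogs in place, and a paralog with overlapping function, here BICD1, may make added normal protein toxic. The reference then looks as harmful as the variant.

The remedy is a three-by-two design. After confirming that BICD1 is abundant, treat cells with either control or BICD1 siRNA, and introduce each of the three plasmids a day later. The knockdown must spare empty-plasmid cells. Verify depletion and equal construct expression at harvest, then calculate:

Relative response = construct readout ÷ empty-plasmid readout under the same siRNA.

The construct-by-siRNA interaction, tested across independent experiments, shows whether depletion changes the gap between normal and variant. A toxic gain of function is supported when the normal protein becomes harmless and the variant does not, for mere inactivity would mimic empty plasmid. Continued toxicity from both calls for checking knockdown and titrating expression.

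How widely such masking occurs is unknown, and excess combined activity remains a hypothesis. Confirmation requires a second siRNA and patient cells compared with corrected controls.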